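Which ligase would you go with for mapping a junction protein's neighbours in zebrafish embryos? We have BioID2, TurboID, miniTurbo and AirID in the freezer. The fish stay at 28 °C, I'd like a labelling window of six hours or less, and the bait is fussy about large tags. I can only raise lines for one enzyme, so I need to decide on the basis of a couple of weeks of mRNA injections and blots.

I'd bet on miniTurbo and test it against TurboID. It is about 28 kDa against TurboID's 35 kDa, labels quickly and has less background before you add biotin, which helps define your window. TurboID is more active, more stable and better established in zebrafish, so it wins if your bait tolerates it. BioID2 is small but generally needs overnight labelling, and AirID is slower than TurboID with no real size advantage.

In week one, fuse both enzymes to each end of the bait with a flexible linker and an epitope tag. Inject roughly 50 and 150 pg of mRNA at the one-cell stage, and keep fusions that reach junctions by immunostaining and leave development normal. Rescue of a mutant is even better evidence.

In week two, bathe dechorionated embryos in 500 µM biotin for 1, 3 and 6 hours, alongside uninjected and no-biotin controls. Deyolk and wash well, then blot with streptavidin, blocking in BSA. Expect endogenous bands near 75 and 130 kDa.

Choose miniTurbo if it gives a clear biotin-dependent smear and junctional streptavidin staining at the lower dose, since your line may express less than injected embryos. If only TurboID labels well and it localises properly, take that. If both are weak, try injecting biotin to rule out poor uptake.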